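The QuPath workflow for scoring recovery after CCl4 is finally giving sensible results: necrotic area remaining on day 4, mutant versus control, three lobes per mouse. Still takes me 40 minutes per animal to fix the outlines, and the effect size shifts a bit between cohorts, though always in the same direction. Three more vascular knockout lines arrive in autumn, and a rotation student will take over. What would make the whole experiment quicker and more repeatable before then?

Go after the 40 minutes first. Use your corrected outlines to train a pixel classifier across cohorts and genotypes, at roughly 2 to 4 µm per pixel, with classes for necrosis, viable tissue and lumen. Filter out tiny objects, validate on held-out mice, then freeze it as a batch script, correcting only gross errors.

Modest shifts in a consistent direction are normal. Keep littermate controls in every cohort, fix sex, age and dosing hour, and include cohort in the model. Embed all three lobes in one block and stain each cohort together.

Day 4 necrosis reflects recovery only if initial injury matches, so check 24 to 48 hour ALT and histology in every line, including this one. Baseline Cyp2e1 staining helps but isn't enough: endothelial Wls knockouts, which lack endothelial Wnt secretion, can escape acute injury despite a remaining positive band. If a line is protected, use an inducible Cre and start tamoxifen after CCl4.

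Have the student score ten old slides blind, following a one-page protocol, before starting.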